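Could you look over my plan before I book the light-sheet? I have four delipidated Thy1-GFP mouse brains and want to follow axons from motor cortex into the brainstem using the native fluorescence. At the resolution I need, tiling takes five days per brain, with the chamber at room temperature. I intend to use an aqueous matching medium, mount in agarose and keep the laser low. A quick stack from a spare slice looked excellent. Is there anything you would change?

I would add 1% (w/w) EDTP, sold as Quadrol, to the medium, gel and bath. Take care not to order EDTA. Low power limits bleaching, but GFP also fades just sitting at room temperature, so axons imaged on day five could seem to end early. EDTP brightens GFP and slows both losses.

Mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water, and measure the refractive index. Soak the brains in darkness at 25 °C, with daily changes, until transparent. Mount in 2% agarose made in that solution and set at 4 °C. Fill the chamber with the same solution, or the additive will wash out.

Evidence over several days is mostly qualitative, so first run your schedule on adjacent spare slices with and without EDTP. Include a pH-matched control, because EDTP is alkaline and GFP responds to pH. Protection is only partial, so keep your laser low and finish each brain by retaking its first tile.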